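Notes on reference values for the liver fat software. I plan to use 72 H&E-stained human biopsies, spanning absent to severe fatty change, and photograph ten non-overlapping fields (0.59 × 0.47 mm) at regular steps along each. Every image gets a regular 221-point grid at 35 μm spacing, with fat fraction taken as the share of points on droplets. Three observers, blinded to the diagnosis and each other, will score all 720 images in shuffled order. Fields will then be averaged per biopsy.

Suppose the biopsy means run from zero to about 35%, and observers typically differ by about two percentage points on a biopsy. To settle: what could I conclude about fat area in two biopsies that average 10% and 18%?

The share of grid points on droplets estimates the share of area they occupy. Could using only 221 points per image distort that? The grid is placed without regard to the tissue, and droplets do not repeat at a fixed 35 μm spacing, so there is no reason to expect bias. Small droplets are often missed individually, but overall they are hit in proportion to their area.

As for precision, ten fields give 2,210 points per biopsy. The binomial standard error is roughly 0.6 percentage points at 10% and 0.8 at 18%, or about one point on the difference. Large droplets covering neighbouring points may alter that somewhat, but nowhere near enough to produce an eight-point gap. Counting every pixel would gain little here.

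The gap is also about four times the typical disagreement between observers, and averaging three blinded readings reduces their random error further. Spacing the fields along each core helps to average out patchy fat, and I can report the spread between fields beside each mean.

I can conclude that fat occupies about 10% and 18% of the sampled section area, each good to roughly two points. The second biopsy has clearly more fat, by about eight percentage points or roughly 1.8-fold, and both means are suitable reference values for the software.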